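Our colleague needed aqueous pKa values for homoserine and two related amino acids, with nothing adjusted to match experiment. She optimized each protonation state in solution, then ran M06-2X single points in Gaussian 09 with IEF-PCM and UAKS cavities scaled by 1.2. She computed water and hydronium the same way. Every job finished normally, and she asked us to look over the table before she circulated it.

Her values probably run high. Electron density leaks beyond the cavity, especially for anions and zwitterions, and solvent models treat this differently. She should repeat every single point, including water and hydronium, with `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` and the PCM options `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. That last option compensates for escaped charge, and D-PCM loses its advantage without it. For proton transfer to water at 298 K and 1 M, pKa = ΔG/1.364 − 1.74, using kcal/mol. Expect roughly half a unit to one unit less error. The evidence is narrow, so she should also check serine against experiment.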